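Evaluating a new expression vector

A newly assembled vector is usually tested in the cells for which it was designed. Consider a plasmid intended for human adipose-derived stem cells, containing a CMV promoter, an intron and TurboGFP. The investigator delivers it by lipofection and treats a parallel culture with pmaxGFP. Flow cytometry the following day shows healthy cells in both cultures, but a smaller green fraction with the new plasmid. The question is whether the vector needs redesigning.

Give both vectors the identical reporter before judging either. Closely related GFPs are not interchangeable: TurboGFP gives less signal than the pmaxGFP reporter, so more expressing cells vanish into autofluorescence and the kit vector looks misleadingly efficient. Replace the kit's reporter with your exact insert, including its translation start context. Transfect all three plasmids in equimolar amounts, comparing percentage and intensity within each of several days. If your vector matches the recloned control and both trail the original, the reporter explains the gap. Consider redesign only if yours trails the recloned control.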